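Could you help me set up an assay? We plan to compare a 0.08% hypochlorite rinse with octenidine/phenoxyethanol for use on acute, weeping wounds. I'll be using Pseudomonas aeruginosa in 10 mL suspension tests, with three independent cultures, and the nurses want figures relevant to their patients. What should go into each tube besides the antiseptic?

Whatever you add will be standing in for the bacteria's real habitat, and tidied versions of a habitat tend to leave organisms less able to withstand chemicals. Germ-free fruit flies, for instance, can be killed by a solvent concentration that flies with their usual microbes survive, though no one knows how the protection works.

Your bacteria would normally be bathed in exudate, where degraded proteins probably mop up chlorine. Against equally diluted acute exudate, the usual low albumin load makes your hypochlorite look three to five logs too good. The albumin and erythrocyte load errs the other way, probably through excessive quenching. Octenidine/phenoxyethanol shows no detectable dependence on these loads, so your choice could distort the gap between the products.

For the chlorine rinse, getting the ingredients right matters more than matching a protein figure. Make up your inoculum in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2. Give 1 mL of it two minutes with 1 mL of 3 g/L bovine serum albumin, add 8 mL of either antiseptic, and neutralize samples after 1, 5 and 15 minutes. You'll have 2 g/L peptone and 0.3 g/L albumin, which, on the modest evidence available, tracks acute exudate much better than either standard load.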